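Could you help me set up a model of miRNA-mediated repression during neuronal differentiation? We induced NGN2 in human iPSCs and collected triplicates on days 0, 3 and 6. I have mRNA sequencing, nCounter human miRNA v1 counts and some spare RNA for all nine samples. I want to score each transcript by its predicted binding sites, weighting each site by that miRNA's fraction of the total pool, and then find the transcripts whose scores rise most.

Your scores depend on those fractions, so secure them first. The v1 assay can fail to detect miR-124 even when qPCR suggests it is the main miRNA in induced neurons. Its sites would then get almost no weight. Omitting a share f also inflates all other weights by 1/(1 − f), so missing half the pool doubles them. If f grows during differentiation, unrelated scores can rise spuriously, and renormalizing will not help.

1. List the miRNAs expected at each stage, including miR-124, and look them up in the probe list and unfiltered counts. Give those absent or near background priority for qPCR.

2. Add at least two anchors that both platforms can quantify. Candidates are miR-302a and miR-96. They may change over time, but must be well above background wherever used. Include a few comparison miRNAs, such as miR-9 and miR-103.

3. Normalize counts to the positive controls and run qPCR on all nine spare aliquots. Check that detected miRNAs show matching fold changes, using ΔΔCq against 5S rRNA.

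4. For any abundant miRNA the panel missed, calculate anchor counts × 2^(anchor Cq − target Cq), separately for each sample and anchor. Average across anchors.

5. Substitute these averages, mark them as qPCR-derived, and recalculate totals and all fractions. Leave a reading alone if the panel tracks it or qPCR shows it is scarce.

6. Score each transcript as the sum of site number × corrected fraction, and rank the changes from day 0. Repeat with each anchor alone and report the spread.

These weights are approximate because they assume comparable reverse transcription, near-doubling per cycle and representative anchor probes. Calibrate with synthetic RNA standards if your conclusions need exact values. The miR-124 gap rests on little evidence and its cause is unknown, but you can test your panel with synthetic miR-124.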